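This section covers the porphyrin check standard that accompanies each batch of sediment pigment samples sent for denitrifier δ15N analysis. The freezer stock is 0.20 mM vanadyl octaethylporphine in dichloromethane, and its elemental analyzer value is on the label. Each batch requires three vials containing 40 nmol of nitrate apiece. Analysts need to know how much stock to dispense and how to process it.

Digest this standard directly in strongly alkaline persulfate, and plan on essentially full recovery without UV exposure.

1. Make 100 mL of reagent with 2.0 g NaOH (0.5 M) and 1.35 g recrystallized potassium persulfate (0.05 M). Never reduce the base. The decomposing oxidant uses up about 0.1 M hydroxide, and an inadequate reserve is the suspected reason that other recipes recover little.
2. Dispense 50 µL of stock into each combusted vial and dry completely. These 10 nmol contain 40 nmol of nitrogen, so any allowance for poor yield will overshoot.
3. Add 1 mL of reagent, close tightly, and autoclave at 120°C for 55 minutes. Include blanks, because solvent and reagent both carry nitrogen.
4. Determine nitrate by chemiluminescence and calculate (nitrate − blank)/(4 × pigment), all in moles. If this falls well below one, examine alkalinity first, since insolubility does not prevent conversion.
5. Confirm that δ15N lies within 0.4‰ of the label, because the evidence for direct digestion is limited.
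6. Continue irradiating sediment pigments until treated and untreated splits agree in yield and δ15N. Pure standards cannot vouch for extracts.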